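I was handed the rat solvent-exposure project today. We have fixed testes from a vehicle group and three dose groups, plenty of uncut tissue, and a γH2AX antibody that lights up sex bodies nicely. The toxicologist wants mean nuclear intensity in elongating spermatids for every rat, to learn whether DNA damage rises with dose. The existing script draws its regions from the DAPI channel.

What else could fall inside those regions? The acrosome lies right along the head, and there is an unconfirmed suggestion that this kind of antibody binds it in mice. Labs disagree even about round spermatids, so I need to look for myself in rats. Neither good sex bodies nor a blank no-primary slide would warn me.

I'll add peanut agglutinin, exclude bleed-through with single stains, and take sequential confocal stacks at about 0.3 µm intervals through each stage in vehicle animals. If γH2AX follows the acrosomal ridge in individual planes, my region at that stage becomes DAPI minus the acrosome mask, expanded by the measured blur, more so in z. Otherwise the script's regions stand.

I mustn't dismiss all head staining, because remodeling produces real γH2AX around steps 9–12 in mice. I'll establish the rat window and compare background-subtracted means within matching steps.

If the solvent deforms acrosomes, that could mimic a dose response. Wherever I mask, I'll also report unmasked and wider-margin values. Any remaining trend needs a second antibody and TUNEL.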